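A malaria geneticist would reasonably expect a male-sterility mutation to stop mattering once fertilization is over. Yet in pooled screens built on a map2 deletion, the background's DNA tag, stable in blood, drops and fluctuates in mosquitoes. The deletion possibly harms later parasite development as well.

My other reading concerned Legionella without IcmS, a helper for exporting certain proteins. At the customary stationary-phase harvest, these mutants also break down part of the secretion apparatus, so proteins that never needed the helper seem to need it. What I take from both is that my reason for choosing a mutation puts no limit on what it does.

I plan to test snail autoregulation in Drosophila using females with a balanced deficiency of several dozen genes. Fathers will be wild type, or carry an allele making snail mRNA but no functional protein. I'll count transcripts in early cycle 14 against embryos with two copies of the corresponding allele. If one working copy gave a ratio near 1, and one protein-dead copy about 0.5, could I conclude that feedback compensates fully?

I chose this deficiency to halve the embryo's snail dose, but it also acts at a life stage I wasn't thinking about, as map2 may. It sits in the mother throughout oogenesis, and any effect there would be scored as feedback, just as broken secretion is scored as helper dependence. For snail, such mothers can increase zygotic expression, roughly doubling apparent compensation. An altered egg is probably responsible, though the factor is unknown. The protein-dead allele cannot reassure me, since it gives about 0.5 even with these mothers.

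So I could argue for feedback, but not for completeness. Nor can I escape by harvesting earlier, as with Legionella. I'll run reciprocal crosses together, mating deficiency fathers to females of the same genotype as my controls' mothers. For each direction I'll bootstrap the one-copy to two-copy ratio, R. If they differ, I'll show both, and quote compensation as 2R − 1 from the paternal deficiency.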